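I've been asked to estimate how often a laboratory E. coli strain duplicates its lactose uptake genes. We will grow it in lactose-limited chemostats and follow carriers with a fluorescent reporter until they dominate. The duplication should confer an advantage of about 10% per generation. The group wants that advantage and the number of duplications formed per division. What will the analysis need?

The natural first move is a Wright–Fisher fit with a matched effective population size. But on simulated chemostat sweeps with s near 0.1, that recovers s while putting the formation rate three to five times too high, possibly through timing errors from ignoring overlapping generations and nutrient-dependent growth. The credible region misses the truth, and a handsome fitted curve wouldn't warn me.

So I need to model the vessel, with ancestors, duplication carriers and other beneficial mutants. Each grows at gᵢ = rᵢS/(S + k), where rᵢ is maximum growth rate, S is lactose and k is half-saturation. Densities follow dxᵢ/dt = xᵢ(gᵢ − D), and lactose follows dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y. I'll ask for the growth constants, dilution rate D, feed concentration S₀ and yield Y.

I'll simulate Poisson divisions, washouts and mutations in short steps, fit by neural posterior estimation, and calculate s = ln(2) × (r_variant/r_ancestor − 1). The group will get its duplication rate from that fit, with the model named beside it.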